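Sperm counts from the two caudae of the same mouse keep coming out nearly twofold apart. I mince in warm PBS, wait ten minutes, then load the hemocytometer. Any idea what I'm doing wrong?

My best bet is uneven release of sperm from the tissue. The two sides of a healthy mouse should usually agree within about 20%, but ten minutes in PBS gives only partial recovery, so the count depends heavily on how you minced. Put each cauda in a measured 1 mL of medium at 37°C, make the same number of cuts, and allow 30 minutes with occasional swirling. M2 or another buffered medium with BSA keeps sperm swimming and reduces sticking to plastic.

Next comes sampling, since sperm settle and clump quickly. Remove the tissue, mix with a wide-bore tip, and dilute an aliquot about 1:10 in water to stop them moving. Mix again just before loading 10 µL per chamber, let it settle for five minutes in a humid box, and count at least 200 heads in each.

The other likely cause is dissection. The cauda and adjoining vas are packed with sperm, so a shifted cut or a squeeze with forceps can lose a lot. Use the same landmarks under a dissecting scope, hold the tissue by its fat, and get both sides into medium before mincing either. If the second side is always lower, suspect drying or unequal timing.

To tell these apart, weigh both caudae from your next mouse and count two separate dilutions from each at 10 and 30 minutes. Duplicates that disagree point to sampling, sides that converge with time point to release, and weights more than about 15% apart point to dissection.

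If it stays variable and you only need total numbers, homogenize each cauda in saline with 0.05% Triton X-100 and count the heads, which survive the treatment. This removes the dependence on swimming and also works on frozen tissue.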